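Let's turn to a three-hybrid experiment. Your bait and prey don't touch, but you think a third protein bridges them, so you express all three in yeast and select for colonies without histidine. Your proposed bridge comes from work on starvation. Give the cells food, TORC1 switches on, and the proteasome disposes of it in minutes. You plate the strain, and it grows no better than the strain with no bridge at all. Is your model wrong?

You can't tell yet, because your agar is food, and the bridge may be gone. Rapamycin, someone says? Shut down TORC1 and you lose the growth you're scoring. Go straight for the proteasome. Put 75 micromolar MG-132 in the agar, with 0.5 percent DMSO and 0.003 percent SDS so that it gets inside. Give your usual strain three days at 30 degrees, with and without the bridge, alongside plates lacking only the drug. Look for growth that needs the bridge. This approach is only lightly tested, so blot to see that the bridge really accumulates.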